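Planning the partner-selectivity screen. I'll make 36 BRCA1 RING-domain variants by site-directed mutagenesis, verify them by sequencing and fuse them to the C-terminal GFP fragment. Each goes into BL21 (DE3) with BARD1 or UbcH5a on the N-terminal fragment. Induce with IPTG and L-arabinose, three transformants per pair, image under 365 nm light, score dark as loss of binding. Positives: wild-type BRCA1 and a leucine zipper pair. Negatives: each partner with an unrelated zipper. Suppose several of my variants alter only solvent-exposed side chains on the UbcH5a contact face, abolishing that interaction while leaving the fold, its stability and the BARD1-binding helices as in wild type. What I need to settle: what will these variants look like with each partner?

My first thought is that darkness could mean missing protein, since a poorly expressed fusion cannot reassemble GFP. Expression would have to fall substantially, though, and these variants retain wild-type folding and stability, with only surface side chains changed. The same BRCA1 fusion is also tested against BARD1, so fluorescence there would show that it is made and available. Poor expression could confuse variants that are dark with both partners, but it is unlikely for these.

I also wonder about the weakness of RING–E2 binding compared with the BRCA1–BARD1 helical bundle. Split GFP reassembly is essentially irreversible and can capture weak contacts, but the wild-type UbcH5a signal may be dimmer and slower to develop. The planned wild-type and unrelated-zipper controls will show whether that pair is scorable. The same trapping could hide a partial loss of affinity, but an abolished interaction should fall to background.

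I therefore expect these variants to fluoresce about like wild type with BARD1, whose binding helices are intact, and to be dark with UbcH5a, like the unrelated-zipper negative. With wild-type BRCA1–UbcH5a visibly positive at the same incubation time, I would score that pattern as selective loss of UbcH5a binding.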